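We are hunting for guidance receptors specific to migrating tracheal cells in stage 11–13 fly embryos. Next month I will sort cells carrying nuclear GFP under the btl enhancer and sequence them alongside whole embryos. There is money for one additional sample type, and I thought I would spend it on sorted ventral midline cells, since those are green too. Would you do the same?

Sorting on btl and subtracting midline is the natural design, but it leaves behind amnioserosa, lateral ectoderm and endoderm, which the reporter also marks. Expect only around twofold trachealess enrichment.

Spend the money on a more specific enhancer, or two labels overlapping only in trachea. Evidence across constructs is thin, so inspect yours in whole embryos at high gain at every collected stage. Then compare a pilot sort with whole embryos by qPCR, covering each labelled tissue. If off-target markers climb as much as trachealess, change labels before sequencing.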